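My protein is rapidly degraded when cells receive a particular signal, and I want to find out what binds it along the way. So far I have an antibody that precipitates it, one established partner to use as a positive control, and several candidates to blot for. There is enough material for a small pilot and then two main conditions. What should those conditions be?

Compare vehicle with a brief stimulus, leaving proteasome inhibitor out of both. Blocking degradation is tempting, but it can reduce one partner's binding even while your bait and positive control get stronger. How often this happens is unknown.

Spend the pilot on an inhibitor-free time course, blotting precipitates for bait and partners. Harvest when binding has appeared and bait is still measurable, using more cells if necessary. Compare background-subtracted partner signal per unit of precipitated bait. Should you later get a negative using inhibitor, retest with and without it in parallel.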